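Dear student,

An air chemist dividing airborne carbon among its sources would naturally assume that a tiny one, such as gas combustion, can be ignored. Yet dropping it can substantially raise the share blamed on garbage burning while barely changing the fit, probably because garbage inherits marker compounds that both emit.

Brain imagers meet something similar. Activity in one frontal region tracks confidence, which rises with the value of a chosen option. Leave confidence out of the regression, and the effect of value can swell. In both cases, a contributor set to zero has its work credited to another.

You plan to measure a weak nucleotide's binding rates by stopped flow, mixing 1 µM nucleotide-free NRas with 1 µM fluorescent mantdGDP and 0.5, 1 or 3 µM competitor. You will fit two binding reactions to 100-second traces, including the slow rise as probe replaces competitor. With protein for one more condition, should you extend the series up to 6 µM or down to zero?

Your scheme allows the slow signal only one source, so any other will be booked to it. The competitor stands where garbage and value stood, and the overlooked contributor could be the protein. In KRas, roughly a quarter can behave as though it must slowly convert before binding. Omitting that should inflate the competitor's on-rate. For NRas this is only a suspicion, but it is cheap to test.

So go down to zero, using the same preparation for the full 100 seconds. Fit that trace to one-step binding by numerical integration, and look for a rise beyond the long tail that equimolar binding naturally gives. If there is one, add a non-binding state in reversible exchange with competent protein. Start the two at equilibrium, guessing 75% competent, and let that share vary as you fit all four conditions together.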